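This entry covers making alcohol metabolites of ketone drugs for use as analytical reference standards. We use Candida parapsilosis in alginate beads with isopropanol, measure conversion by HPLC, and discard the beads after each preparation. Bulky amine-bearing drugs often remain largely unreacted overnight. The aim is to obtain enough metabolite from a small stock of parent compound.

1. Gel the cell slurry in chilled 2% w/v zinc chloride, because fresh zinc beads can reduce slow ketones, including amine-bearing ones, much further than customary calcium beads.
2. Cure for 12 hours, then wash three times with 50 mM Tris, pH 7.5, to remove excess salt. Activity survives this exposure, and zinc's drawback emerges on repeated reuse.
3. Run matched calcium beads alongside, comparing conversion through 24 hours and enantiomeric excess. Evidence covers few substrates, so confirm the advantage before committing your stock.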